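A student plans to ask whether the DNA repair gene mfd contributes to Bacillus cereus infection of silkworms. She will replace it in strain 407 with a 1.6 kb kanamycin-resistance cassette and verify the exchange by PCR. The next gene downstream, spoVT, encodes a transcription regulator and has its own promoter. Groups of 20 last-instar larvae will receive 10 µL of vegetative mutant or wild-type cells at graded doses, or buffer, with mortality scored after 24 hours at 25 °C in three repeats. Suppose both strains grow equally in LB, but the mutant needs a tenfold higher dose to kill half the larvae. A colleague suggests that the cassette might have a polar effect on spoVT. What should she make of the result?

The telling detail is when spoVT acts. It regulates late spore development and is expressed in the forespore from its own promoter, under the sporulation factor sigma G. This experiment delivers vegetative cells and scores death within 24 hours.

For a polar effect to explain the result, the cassette would have to disturb spoVT, and that disturbance would have to impair killing by growing bacteria. Cutting off transcription from mfd should matter little to a gene with its own promoter. Read-through from the cassette is conceivable, but it would have to give a spore regulator a large effect on vegetative virulence while leaving growth in LB untouched, and nothing here points to that. The larvae are killed by multiplying cells and their secreted products, while sporulation comes mainly later, in the cadaver. The suggestion would carry more weight if she were inoculating spores or measuring persistence after host death, but it is an unlikely explanation for this result.

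She should conclude that mfd contributes to B. cereus virulence in silkworms, with its deletion raising the median lethal dose about tenfold. Equal growth in LB argues against a general growth defect and fits a role in coping with conditions inside the host. She should report both median lethal doses with confidence intervals from the three repeats, together with survival of the buffer controls. Restoring mfd on a plasmid would be the routine confirmation, but her interpretation need not wait for an investigation of spoVT.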